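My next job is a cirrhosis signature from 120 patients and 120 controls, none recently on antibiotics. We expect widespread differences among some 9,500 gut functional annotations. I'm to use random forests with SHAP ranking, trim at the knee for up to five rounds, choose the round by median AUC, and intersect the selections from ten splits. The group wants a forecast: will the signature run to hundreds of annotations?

Recent antibiotic use is the confounder everyone will ask about, but recruitment excludes it.

What catches my attention is that we'd tune the procedure on prediction while wanting a list of members. Where many variables say the same thing, quite different subsets predict equally well. Nothing in the score pushes separate runs toward the same subset, and taking their overlap deletes every disagreement.

Here, AUC could stay near its ceiling while the splits keep different annotations. Widespread differences won't necessarily help, because an easy classification can get by on a few features as I prune away the rest. I can't promise hundreds, then. We might get three, or none, and mistake a broad disturbance for a narrow one.

I'll make two changes. The first is the importance metric, which can make the difference between a consensus and an empty file without noticeably changing accuracy. Averaged Gini can be steadier than SHAP on data like ours. Each training set will get 20 forests with distinct seeds and held-out validation subsets, and I'll locate the knee on their mean normalized Gini scores. Since that advantage hasn't appeared in every lab, I'll put SHAP through those very splits and compare selection counts.

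The second is to choose the round from list size as well as AUC. I'll keep all the intermediate lists, and if the top-scoring round is sparse, work backward to see what was dropped while accuracy stood still.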